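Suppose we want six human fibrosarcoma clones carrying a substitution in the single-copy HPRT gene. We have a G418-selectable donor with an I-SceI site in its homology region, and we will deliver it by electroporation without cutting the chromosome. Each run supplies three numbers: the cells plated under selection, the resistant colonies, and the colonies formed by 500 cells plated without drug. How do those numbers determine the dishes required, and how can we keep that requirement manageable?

Follow one cell through the experiment. It can form a colony with probability p, estimated as unselected colonies divided by 500. A viable cell stably integrates the donor with probability f. Plating N cells therefore gives C = Npf resistant colonies, so f = C/(Np).

A fraction t of these are targeted, and a fraction r of those keep the substitution. With V viable cells per dish, it follows that dishes = 6/(Vftr).

Linearizing beforehand seems likely to raise f, since ends promote integration. But f also includes surviving delivery, and here pre-cutting can lower it roughly threefold while pushing t toward zero. Instead, deliver 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL.

Sequence beside the break is often replaced by chromosomal sequence, so protect r by cutting about 1 kb from the substitution.

Assuming V = 100,000, f = 0.001, t = 0.001 and r = 0.6, we need 100 dishes. These are planning values with limited support. Estimate f for both donor forms at equal total DNA, t by PCR across both junctions, and r by sequencing.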